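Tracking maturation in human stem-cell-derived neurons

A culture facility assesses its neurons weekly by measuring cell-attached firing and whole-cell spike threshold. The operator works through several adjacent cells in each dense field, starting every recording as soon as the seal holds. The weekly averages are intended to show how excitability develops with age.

The operator should wait 10 minutes, and at least 5, after the latest seal or failed approach before measuring any nearby cell, even in cell-attached mode. Sealing can mechanically provoke a calcium wave that leaves responding neighbors more excitable for minutes, so immediate readings may partly reflect handling. Neither bath-filled pipettes nor steady input resistance rules this out. The delay should be identical at every age. Because this guidance derives from rat cultures, check it by comparing responding neighbors with their own baselines about 2, 5 and 10 minutes after sealing.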